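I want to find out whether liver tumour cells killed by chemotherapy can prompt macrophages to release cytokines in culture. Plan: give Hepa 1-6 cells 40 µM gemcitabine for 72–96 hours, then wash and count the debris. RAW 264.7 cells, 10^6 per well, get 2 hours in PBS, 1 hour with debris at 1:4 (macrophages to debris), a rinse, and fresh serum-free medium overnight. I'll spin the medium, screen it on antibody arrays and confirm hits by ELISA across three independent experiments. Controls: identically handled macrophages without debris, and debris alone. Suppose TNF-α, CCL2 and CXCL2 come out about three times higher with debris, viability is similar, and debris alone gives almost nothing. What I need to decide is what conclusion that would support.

Your controls cover the simplest alternatives: debris alone contributes almost no cytokine, and similar viability argues against leakage from dying macrophages.

Could RAW 264.7 cells produce this simply because they are immortalised? Their baseline secretion is present in both arms, so it cannot create a threefold difference, although primary macrophages may respond with a different size or profile.

Two hours in PBS starves cells and can loosen them, and serum-free medium adds stress. Both arms share these steps, however, and the rinse would have to leave about three times as many cells in the debris wells to explain the result, which is unlikely and would be obvious under the microscope.

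Gemcitabine could also travel with the debris, but washing, a one-hour exposure and another rinse should leave little. Enough to triple secretion without affecting viability seems improbable.

Assuming the usual mycoplasma-free cultures and low-endotoxin reagents, you can conclude that debris from gemcitabine-killed Hepa 1-6 cells stimulates RAW 264.7 macrophages to release TNF-α, CCL2 and CXCL2 in culture. This answers your question. It does not show that engulfment is required or that the effect is specific to chemotherapy, and that last claim would need comparison with live and freeze-thawed tumour cells.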